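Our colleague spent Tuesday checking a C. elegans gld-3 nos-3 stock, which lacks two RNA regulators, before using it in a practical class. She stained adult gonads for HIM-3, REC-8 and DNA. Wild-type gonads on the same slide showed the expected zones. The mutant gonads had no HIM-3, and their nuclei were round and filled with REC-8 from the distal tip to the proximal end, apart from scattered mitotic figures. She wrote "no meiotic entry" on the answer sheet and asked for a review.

Her reading is correct. A blank HIM-3 channel deserves a second look when the rest of the gonad says that meiosis has begun, meaning that nucleoplasmic REC-8 drops and crescent-shaped nuclei appear. That is the pattern in gld-1 gls-1, where losing RNA regulators removes the HIM-3 signal without preventing entry, and phospho-SUN-1 staining is used to settle the matter.

In her gonads, the nuclei stay round and full of REC-8 along the whole length. This is direct evidence that the cells remain proliferative, and it does not depend on HIM-3 expression. The REC-8 signal also shows that antibody reached the mutant nuclei, while the neighboring wild type shows that the HIM-3 antibody worked. All three readouts agree, as expected for a genotype that serves as a negative control for entry.

She should finish the usual tally, marking each intact arm negative when it has nucleoplasmic REC-8 throughout, no crescents and no HIM-3. Once she adds the number of arms and the stains used, the answer sheet is ready.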